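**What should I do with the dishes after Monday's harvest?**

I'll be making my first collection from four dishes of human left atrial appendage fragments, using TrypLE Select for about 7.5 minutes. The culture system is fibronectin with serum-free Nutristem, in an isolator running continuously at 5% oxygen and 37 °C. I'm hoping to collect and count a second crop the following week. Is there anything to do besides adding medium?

**Best answer**

Most people would just add medium and wait, but in your system that leaves very little to collect next time. The fragments then get written off as spent, although they can still be releasing cells, which appear to lose their footing and move back into the tissue.

Once Monday's cells are out, put 10 µg/mL fibronectin in saline on each culture surface for 30 minutes. Replace it with complete Nutristem and continue incubating the explants. That gives a robust second crop, so prepare enough coating solution for all four dishes.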